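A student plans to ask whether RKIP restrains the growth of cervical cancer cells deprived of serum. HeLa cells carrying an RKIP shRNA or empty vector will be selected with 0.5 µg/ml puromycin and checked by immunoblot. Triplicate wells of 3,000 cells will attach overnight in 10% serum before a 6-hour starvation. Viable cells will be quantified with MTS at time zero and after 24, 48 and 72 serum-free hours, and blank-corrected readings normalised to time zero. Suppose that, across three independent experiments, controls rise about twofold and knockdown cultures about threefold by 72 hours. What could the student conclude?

My first question is whether MTS signal tracks cell number, since RKIP loss can raise ERK signalling and alter metabolism. Normalising to time zero removes seeding differences and any constant difference in dye reduction per cell. To explain threefold against twofold, reduction per cell would have to diverge by another 50% during starvation. That is possible, but more cells is the likelier explanation, and a direct count would confirm it. I doubt saturation matters, because 3,000 cells tripling should stay within the usual assay range.

Next I wonder about the hairpin. Empty vector controls for the backbone and selection, but not for off-target silencing, and the immunoblot only confirms that RKIP fell. An off-target effect would have to produce most of this growth advantage. I think that less likely than loss of a known brake on growth signalling, although a second hairpin or rescue would secure the attribution.

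I would conclude that knockdown cultures show about 1.5 times the expansion in viable-cell signal over 72 serum-free hours, supporting the idea that RKIP restrains net growth of starved HeLa cells. The result does not distinguish faster division from better survival, or show that the effect is specific to starvation.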